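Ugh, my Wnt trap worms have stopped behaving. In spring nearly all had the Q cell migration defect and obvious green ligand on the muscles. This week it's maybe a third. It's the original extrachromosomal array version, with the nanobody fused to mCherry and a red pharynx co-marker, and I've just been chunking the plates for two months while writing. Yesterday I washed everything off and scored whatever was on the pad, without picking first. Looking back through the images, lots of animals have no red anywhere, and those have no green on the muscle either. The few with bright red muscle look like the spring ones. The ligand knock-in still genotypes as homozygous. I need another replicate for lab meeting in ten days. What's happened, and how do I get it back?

Most of your worms have lost the array. Extrachromosomal arrays pass to only some progeny, and two months of chunking let the non-carriers take over. Animals with no red have no trap, and your bright ones still look like the spring ones, so the trap itself is working. Ten days is enough to recover.

- Today, pick 15 to 20 L4s or young adults with a red pharynx and bright, even red muscle onto individual plates at 20°C, or whatever temperature you used in spring. If they're scarce, search the older plates too.
- On day 3 or 4, keep the plates with the best transmission and muscle expression. Move 30 to 40 bright animals onto several fresh plates, and let them lay for a few hours once they're adults.
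- Around days 6 to 8, score their progeny at the same stage as in spring. Set up a second lay a day later as insurance, and keep everything well fed.
- Choose animals by red signal before looking at Q cell position, aiming for at least 50 carriers and 50 non-red siblings as your internal control. Check the muscle as well as the pharynx, because arrays are mosaic and a red pharynx doesn't guarantee trap in the right cells.

You may already have usable data in yesterday's images. Split the animals by red signal, using the same criterion as in spring, and recalculate the defect frequency. Just label it as a retrospective analysis.

Even the best plates will keep throwing non-red animals, which is normal. If you can't recover bright transmitters, thaw a spring stock if you have one, ideally starting today as a backup. From now on, maintain the line by picking red animals, and freeze a batch from the recovered plates. Integrating the array would stop the losses, but with outcrossing it takes weeks, so leave that until after lab meeting.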